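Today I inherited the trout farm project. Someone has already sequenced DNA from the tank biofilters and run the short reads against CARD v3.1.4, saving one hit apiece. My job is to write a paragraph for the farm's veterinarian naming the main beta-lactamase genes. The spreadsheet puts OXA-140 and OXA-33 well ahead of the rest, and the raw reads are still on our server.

Copying those names would assume that each is a whole, distinct gene. In v3.1.4, though, both are just OXA-4 cut short, so one gene could be feeding both rows. Writing OXA-1, the usual suspect in that family, would only be a guess. I'll line up the family's references, verify which full-length allele contains both entries without a mismatch, and combine their counts there. Then I'll assemble the biofilter reads and check the gene from end to end. The veterinarian gets a definite "OXA-4" only if that sequence rules out its neighbours.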